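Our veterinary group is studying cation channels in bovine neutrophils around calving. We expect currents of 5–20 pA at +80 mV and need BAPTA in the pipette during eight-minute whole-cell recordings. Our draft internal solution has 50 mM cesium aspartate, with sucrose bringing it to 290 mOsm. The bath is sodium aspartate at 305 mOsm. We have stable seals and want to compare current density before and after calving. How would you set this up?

The most important change is to block anion current. In mouse and human neutrophils, dialysis activates the swelling-activated anion channel even when cells shrink, and large substitute anions still carry outward current. Gluconate has about 0.16 times the permeability of chloride, and you cannot assume aspartate is better. Bovine cells may differ, and the need for a blocker in gluconate rests on qualitative evidence, so include the final check below.

1. Stay with ruptured patches for BAPTA delivery. Amphotericin perforated patch largely avoids this current, but excludes chelators and may allow spontaneous NADPH oxidase activation.
2. Use gluconate in place of most chloride on both sides, and replace the sucrose with salt. Aim for a pipette ionic strength near 150 mM, using I = ½Σcz², where c is each ion's concentration and z its charge. Near 50 mM, expect roughly four times as much anion current.
3. Have 100 µM NPPB in the bath for the entire recording. DCPIB at 10–20 µM is an alternative. Avoid tamoxifen, which acts slowly and then makes cells leaky.
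4. Before settling the recipe, test the blocker on your cation current, in perforated patch if you can evoke it there. These drugs can affect cation channels too.
5. Add 100 µM free Zn²⁺ against proton current. It will not remove anion current. Gluconate binds zinc and calcium, so increase both totals.
6. Watch pilot cells from break-in through all eight minutes. Be suspicious of a growing, outwardly rectifying current that activates instantly, has no tails and sags above about +90 mV, although a missing sag does not exclude it. Then swap bath gluconate for chloride at constant free divalents, correcting junction potentials. More outward current means incomplete block. Losing inward current in NMDG cannot replace this test.

Start the calving comparison once the residual is small beside your 5 pA signals.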